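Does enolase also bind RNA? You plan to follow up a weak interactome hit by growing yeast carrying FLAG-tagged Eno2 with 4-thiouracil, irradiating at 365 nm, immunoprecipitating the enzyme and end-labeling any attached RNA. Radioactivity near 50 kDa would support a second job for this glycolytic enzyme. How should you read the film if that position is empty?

Bands on the film arise where kinase labels RNA attached to any recovered protein, so their strength reflects labeling efficiency as well as binding. An empty main band may still bind RNA. A minor, slower form can also carry the label, although that pattern rests on unquantified gels of fission yeast Cyp4 and may not extend to enolase.

Probe the radioactive membrane itself for FLAG and assess every reactive band separately. Accept label at or just above a band only if it is missing from untagged and no-UV lanes. Estimate each form's abundance from no-UV input, since purification and crosslinking can skew it.

Before trusting a minor form, especially a faster one, compare cells lysed straight into denaturant with a lysate time course. Then decide as follows.

- If the label matches no FLAG band, repurify under denaturing conditions to test for a co-purifying protein.
- If the labeled form builds up in lysate, treat it as a probable handling artifact and keep enolase as a candidate.
- If it passes both controls and is present on denaturing lysis, report a candidate RNA-binding subpopulation and identify it.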